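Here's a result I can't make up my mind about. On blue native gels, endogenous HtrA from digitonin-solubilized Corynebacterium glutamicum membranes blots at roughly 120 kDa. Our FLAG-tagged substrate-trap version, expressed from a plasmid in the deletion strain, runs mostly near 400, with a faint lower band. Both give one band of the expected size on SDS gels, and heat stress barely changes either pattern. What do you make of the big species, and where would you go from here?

My best guess is that the 400 kDa species is HtrA assembled around substrates it cannot digest. Several HtrAs form larger complexes on binding substrate, and a trap would accumulate a state that wild type passes through briefly. The weak heat response fits if the trap is already saturated and wild type clears its load quickly. The endogenous 120 kDa band is your best guide to the resting form, but digitonin, lipid and dye distort migration too much to count subunits, so don't assume a trimer.

However, you changed the active site, expression level and tag together. Overexpression is the main rival explanation. If the trap is a serine-to-alanine mutant, the substitution itself may also favour assembly, with or without cargo. After those come a stabilized complex with a membrane partner, then a FLAG effect. One band on an SDS blot excludes none of these, since the antibody cannot see cargo.

- First, express FLAG-tagged wild type from the same plasmid in the deletion strain. Run it beside the trap and endogenous samples, ideally with an untagged trap, and compare levels with your HtrA antibody. If only the traps shift, the mutation is responsible, through either trapping or altered conformation. If all the plasmid versions shift, suspect dosage, and if only the tagged ones do, suspect FLAG.
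- Meanwhile, pull down the trap in digitonin, elute with FLAG peptide at about 150 µg/mL, and send the excised 400 kDa native band for MS, with tagged wild type and untagged controls. Assorted envelope and secreted proteins would suggest cargo, while one or two abundant partners would suggest a defined complex. HtrA alone would leave self-assembly or short bound peptides.
- Titrate digitonin at roughly 2, 4 and 8 g per g of protein. A band that persists is less likely to reflect incomplete solubilization.

If dosage matters, lower expression or put the mutation at the chromosomal locus. If trapping holds up, try catching the endogenous complex by crosslinking briefly heat-stressed cells before solubilization, with unstressed cells alongside. Seeing it there would be good evidence that the assembly belongs to the normal working cycle. Until you see it with wild type, report it as mutant-associated.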